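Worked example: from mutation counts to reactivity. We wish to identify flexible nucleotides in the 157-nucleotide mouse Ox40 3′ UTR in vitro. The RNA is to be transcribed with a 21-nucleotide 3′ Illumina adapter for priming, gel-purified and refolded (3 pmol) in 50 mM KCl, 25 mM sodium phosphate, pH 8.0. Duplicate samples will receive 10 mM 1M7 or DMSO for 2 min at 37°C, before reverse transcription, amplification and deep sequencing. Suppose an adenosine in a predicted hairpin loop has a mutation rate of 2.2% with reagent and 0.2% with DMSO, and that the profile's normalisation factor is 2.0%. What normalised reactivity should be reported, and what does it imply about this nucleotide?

The reagent 1M7 acylates ribose 2′-hydroxyl groups, preferentially at flexible nucleotides, and reverse transcription records the adducts as mutations. Polymerase and sequencing errors also produce mutations, but these appear in the DMSO sample too. A firmly constrained adenosine would therefore read near 0.2% in both samples, whereas this one rises elevenfold with reagent.

The signal reports whichever fold is present, so the adapter could mislead if it paired with the UTR and exposed a normally paired base. It would have to outcompete the existing structure in a substantial fraction of molecules, which requires a good run of complementarity. Chance matches to a 21-nucleotide tail are usually short and compete poorly with a local hairpin, and the reactivity agrees with the predicted loop. An adapter artefact is therefore unlikely, and comparing predicted folds with and without the tail is a sufficient precaution.

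A rigid nucleotide can occasionally react strongly because its ribose is held in a favourable geometry. Such sites are uncommon, and ordinary flexibility explains a signal of this size in a loop more readily.

The background-subtracted rate is 2.2% − 0.2% = 2.0%, and dividing by the 2.0% normalisation factor gives a reactivity of 1.0. This is high on the usual scale, where values above about 0.85 count as strongly reactive. The adenosine is flexible and probably unpaired under these conditions, supporting its placement in a loop without by itself proving the whole hairpin.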